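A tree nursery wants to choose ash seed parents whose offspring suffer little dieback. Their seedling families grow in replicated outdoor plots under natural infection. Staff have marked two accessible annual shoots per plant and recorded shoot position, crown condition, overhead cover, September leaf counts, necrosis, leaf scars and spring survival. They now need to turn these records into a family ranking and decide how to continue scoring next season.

A shoot's damage score can depend on what kind of shoot it is, as well as on the plant bearing it. Very vigorous ash shoots, typically collar sprouts beneath dying crowns, can have far less leaf necrosis and next-spring mortality than ordinary shoots.

Follow that through to a ranking. Susceptible families lose branches, so more of their marks fall on sprouts. If f is a family's sprout fraction, then:

observed mortality = (1 − f) × ordinary mortality + f × sprout mortality.

When half the marks are on sprouts that all survive, a family ties with an unsprouted family whose branch shoots die only half as often. Simple averages can thus reward past damage, and more replication will not remove the bias. The ranking must compare like shoots.

1. Identify each shoot's origin, and graph necrosis and death against origin and leaf count within plots and years.
2. Put very vigorous shoots in a separate class, starting at more than 20 leaves and checking that boundary on the graphs. If they are scarce, exclude them and list them by family. Keep the crown ratings of plants that have only sprouts visible beside the ranking.
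3. Enter shoots killed by girdling below the annual growth as missing, since their own leaves may be blameless.
4. Fit linked binomial models to ordinary shoots, with family, plant and plot-by-year effects. Model logit(necrosis probability) on crown status and cover. Model logit(mortality probability) on these plus necrosis probability and defoliation. These adjustments absorb some family differences, so base the ranking on overall ordinary-shoot mortality and crown condition.
5. Restore the vigorous shoots and see which conclusions move.
6. Next season, mark two branch terminals per plant, replacing dead shoots with ordinary ones and dead plants with symptomatic ones.

The sprout pattern has only limited observational support and is no proof of durable resistance. If none of n sprouts dies, report an upper 95% limit of about 3/n, noting that clustering raises it.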